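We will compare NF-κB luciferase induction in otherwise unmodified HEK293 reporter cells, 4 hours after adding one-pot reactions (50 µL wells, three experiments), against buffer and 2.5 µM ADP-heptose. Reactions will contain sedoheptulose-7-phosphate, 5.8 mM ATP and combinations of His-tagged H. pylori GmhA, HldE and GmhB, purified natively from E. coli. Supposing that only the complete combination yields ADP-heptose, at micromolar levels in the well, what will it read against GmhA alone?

HEK293 cells sense ADP-heptose through their own ALPK1 and TIFA. It enters without transfection, and micromolar levels give ample luciferase within 4 hours.

Could E. coli material carried over with the enzymes produce the same signal? The main contaminant will be LPS, but these cells lack functional TLR4/MD-2, and they have little TLR2 to detect lipoproteins. Free bacterial metabolites are largely washed away during nickel purification. Flagellin or peptidoglycan fragments would have to survive those washes at active levels, and mainly in the HldE or GmhB preparations, to create a false difference. That is unlikely, and it would show in the incomplete combinations containing those enzymes. ATP and sedoheptulose-7-phosphate are supplied to both reactions, so any background from them is shared.

We will therefore express each experiment as fold induction over buffer and read the difference as product formation. The complete reaction should induce the reporter strongly, in roughly the same range as 2.5 µM ADP-heptose, while GmhA alone should stay at or near the buffer baseline.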